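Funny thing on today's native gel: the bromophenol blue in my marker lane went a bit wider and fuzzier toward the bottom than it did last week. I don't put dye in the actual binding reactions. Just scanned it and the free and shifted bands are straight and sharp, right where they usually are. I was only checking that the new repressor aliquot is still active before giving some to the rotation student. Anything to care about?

No, nothing to worry about. Bromophenol blue is a small molecule that diffuses readily, so it often broadens toward the bottom of a gel, and small differences in run time, temperature or loading volume change how it looks from week to week.

Your free and shifted bands are sharp and in their usual places, so the gel ran properly and the repressor is active. Go ahead and give the rotation student some, along with today's scan as a reference for what a good shift looks like.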